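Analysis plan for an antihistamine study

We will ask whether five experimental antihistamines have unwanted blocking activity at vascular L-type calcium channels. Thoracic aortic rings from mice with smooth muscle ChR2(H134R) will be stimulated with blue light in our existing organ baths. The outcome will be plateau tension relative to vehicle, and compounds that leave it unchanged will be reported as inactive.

A quick run at maximal force could wrongly clear a real blocker. Under several mW/mm², this tissue develops nearly full tension despite L-type inhibition, probably because ChR2 admits calcium directly. Rings lacking ChR2 would not expose the error.

Eligibility will therefore depend first on illumination. We will use fresh rings at 0.05 mW/mm², measured at the tissue at 470 nm, and exclude recordings above 0.1 mW/mm². Below about that limit, nifedipine eliminates the response. Staying there also avoids the alkalinization that minutes of brighter light cause in isolated aortic cells. Tension near a third of maximum is expected and will not count as a failed preparation.

Each animal will supply a vehicle ring and a positive control ring given 1 µM nifedipine. Compounds will be checked for blue-light stability, and readings will finish within the roughly 25 minutes of steady force.

We will report 1 − T(compound)/T(vehicle), where T is plateau tension. Inhibition will prompt calcium current recordings, since other channel targets can produce it. We will call a compound inactive only from dim-light sessions with essentially complete nifedipine block.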